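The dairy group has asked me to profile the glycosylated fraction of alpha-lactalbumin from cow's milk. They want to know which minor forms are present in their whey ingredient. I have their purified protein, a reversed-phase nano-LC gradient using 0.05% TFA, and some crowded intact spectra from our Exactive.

Most people would raise in-source CID to clear any TFA adducts crowding these spectra, but even 100 V may achieve nothing here. I'll use All Ion Fragmentation at 10 eV, since the collision cell can remove most of them. If the separation tolerates it, I'll also move entirely to 0.05% difluoroacetic acid. Merely cutting back TFA would leave false glycoforms behind. I can't assume this carries over to a milk protein, so I'll toggle each activation setting, checking that the +113.993 Da satellites shrink without extra sialic acid loss (291.095 Da).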